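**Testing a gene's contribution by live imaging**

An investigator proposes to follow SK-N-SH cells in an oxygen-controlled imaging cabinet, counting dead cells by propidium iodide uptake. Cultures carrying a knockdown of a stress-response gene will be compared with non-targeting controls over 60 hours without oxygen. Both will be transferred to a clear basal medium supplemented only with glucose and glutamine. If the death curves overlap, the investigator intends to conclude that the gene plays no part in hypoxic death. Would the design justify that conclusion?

First establish that hypoxia kills the control cells, using medium with 10% fetal calf serum as the default. The proposed medium has no serum, and SK-N-SH cells given glucose without serum can remain largely unharmed through 72 hours of oxygen deprivation. The probable reason is that resting cells use less ATP for protein synthesis. Two curves could therefore overlap simply because there was no death to prevent, and a microscope can no more detect absent injury than an enzyme assay can.

The response to serum withdrawal is not uniform between laboratories, so validate the model locally.

1. Seed control cells at a single density in four groups: hypoxic with serum, hypoxic without it, and a normoxic partner for each.
2. Give the hypoxic groups deoxygenated medium and maintain 95% N2/5% CO2.
3. At 24, 48 and 72 hours, divide dye-positive cells by total cells. Serum affects growth, so raw counts will mislead. Set the background and a fully permeabilised reference separately for each group.
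4. Subtract each normoxic dead fraction from that of its hypoxic partner.
5. Adopt full serum if it produces the larger excess. The basal medium is acceptable if its excess is clear and equal or greater. If neither produces one, inspect the cabinet for oxygen leaks and review the exposure length and the cells' growth state.
6. In the main experiment, include 5 µg/mL cycloheximide, which protects serum-fed SK-N-SH cells, to show that rescue can be detected.
7. If the knockdown protects, measure protein synthesis before proposing a dedicated death pathway. Ongoing translation promotes this injury in serum-fed cells, so slowing it is expected to give at least partial protection.

Count overlapping curves as evidence against a role for the gene only when the knockdown is confirmed, the controls are clearly injured and rescue is detectable. Run the four-group validation before imaging any knockdown cultures.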